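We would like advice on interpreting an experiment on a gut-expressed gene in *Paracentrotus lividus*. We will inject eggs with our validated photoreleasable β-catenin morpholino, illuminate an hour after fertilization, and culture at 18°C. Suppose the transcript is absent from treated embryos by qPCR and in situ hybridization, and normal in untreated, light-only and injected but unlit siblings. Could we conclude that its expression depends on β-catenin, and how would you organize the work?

Yes, that would support the ordinary conclusion. Release after fertilization misleads when a gene stays unchanged and is declared independent. Skeletogenic transcripts in this species, for example, remain near control levels after release at 20 minutes, although blocking before fertilization removes them. In the outcome you describe, the transcript is gone. Whatever β-catenin was made before the block took hold was not enough to give expression at the stage sampled, so you can keep your schedule.

1. Divide each batch of eggs among your four groups. The light-only group tests for effects of irradiation, and the unlit injected group tests for effects of injection or leakage from the paired morpholino.

2. Inject, fertilize and illuminate as planned, using your validated exposure. For morpholino paired with a photocleavable oligonucleotide, 365 nm light at 60 mW/cm² for 20 minutes is workable.

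3. Raise all groups together. Up to about 40% of unlit injected embryos may gastrulate late, so note their stage when comparing expression.

4. Collect at two stages when controls express your gene. At your temperature, 10 and 15 hours serve to separate activation from maintenance for early genes.

5. Run qPCR for your gene with *foxA* and *tbr* alongside. Expect the endoderm marker *foxA* to be lost, showing that the morpholino acted. Endoderm markers reveal their dependence with release as late as 4 hours. Remaining *tbr* would not undermine your result.

6. Process the in situ samples together, and confirm that the signal missing from treated embryos occupies its usual territory in all three control groups.

The experiment will not tell you whether β-catenin acts on the gene directly or through other regulators, but your question does not require that. If expression is lost only in the injected, illuminated group, report the gene as β-catenin-dependent.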